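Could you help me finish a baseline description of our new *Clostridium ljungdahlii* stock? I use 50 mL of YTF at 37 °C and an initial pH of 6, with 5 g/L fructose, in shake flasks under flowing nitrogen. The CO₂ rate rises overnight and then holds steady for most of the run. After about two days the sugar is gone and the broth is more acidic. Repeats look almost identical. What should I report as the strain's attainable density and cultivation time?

Add 5.6 mg/L iron(II) sulfate heptahydrate (20 µM) to half your next flasks, inoculating all from one preculture. A steady rate while fructose remains suggests a missing nutrient, and YTF ordinarily lacks enough iron for this species. Starved cells reproducibly finish the sugar while growing little, so don't assume acidity is responsible.

Expect iron to roughly halve the run and raise density by over half, although ingredient lots vary. Report OD and time once the CO₂ rate climbs right up to fructose exhaustion. If the plateau persists, test other doses and nutrients, then pH and product inhibition.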